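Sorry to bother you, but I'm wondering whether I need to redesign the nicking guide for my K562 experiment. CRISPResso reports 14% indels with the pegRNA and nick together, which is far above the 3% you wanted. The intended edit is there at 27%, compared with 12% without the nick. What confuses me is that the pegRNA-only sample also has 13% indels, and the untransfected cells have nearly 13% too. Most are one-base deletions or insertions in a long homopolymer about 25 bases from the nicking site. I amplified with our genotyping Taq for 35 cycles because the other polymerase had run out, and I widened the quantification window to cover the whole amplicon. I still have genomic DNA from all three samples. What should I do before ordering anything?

Don't redesign the guide. With nearly 13% indels in untransfected cells, the nick is adding only about one percentage point while more than doubling your editing. The background is almost certainly homopolymer slippage during PCR and sequencing, which your wider window now counts.

First, rerun the existing reads with narrow windows around both nick sites, covering the edit and the end of the template but excluding the homopolymer. Use identical settings for all three samples and supply the expected edited sequence. The untransfected background should fall close to zero. Check the allele tables too, since real damage usually appears as deletions or duplications around the nicks, or scaffold insertions, that are absent from the control.

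If the nicked sample is now below 3%, carry on with that guide. If it's borderline, or the homopolymer is hard to exclude, reamplify all three DNAs with a borrowed high-fidelity polymerase such as Q5, using about 100 ng of template and 25 to 28 cycles. Some slippage will remain, so keep comparing against the untransfected cells.

I'd only try another nick if indels specific to that sample still exceed 3%, and your numbers make that unlikely.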